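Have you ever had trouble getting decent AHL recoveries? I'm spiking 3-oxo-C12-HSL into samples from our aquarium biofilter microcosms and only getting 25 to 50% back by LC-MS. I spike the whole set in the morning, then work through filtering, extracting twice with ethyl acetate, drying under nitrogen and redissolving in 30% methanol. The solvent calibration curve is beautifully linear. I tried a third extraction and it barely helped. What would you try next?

Low recovery is common with 3-oxo-C12-HSL, and my first suspect is the wait after spiking. It ring-opens at alkaline aquarium pH, and biofilter microbes can degrade it within hours. Spike each sample just before extraction, acidify to about pH 2 to 3, and use ethyl acetate with 0.1% acetic acid. Acid also recloses previously opened rings, so for native intact AHL, chill and extract immediately instead.

Next comes sticking, since this AHL is hydrophobic. Replace filtration with centrifugation in glass, or extract the whole sample to include what is bound to biomass. Dissolve the dried residue in pure methanol, then dilute to 50 to 70% if your peak shape allows.

The other candidate is ion suppression, which a linear solvent curve can't reveal. Diluting the extract or using matrix-matched standards helps with that.

To separate these, spike triplicates of one pooled sample at five stages: in the morning, just before filtering, just after filtering, before drying and into the final vial. Include an unspiked control. A jump in recovery between neighbouring stages locates the loss, while a low result for the final vial indicates suppression.

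Drop the third extraction. If losses persist, add deuterated 3-oxo-C12-HSL at collection to correct for both handling losses and suppression.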